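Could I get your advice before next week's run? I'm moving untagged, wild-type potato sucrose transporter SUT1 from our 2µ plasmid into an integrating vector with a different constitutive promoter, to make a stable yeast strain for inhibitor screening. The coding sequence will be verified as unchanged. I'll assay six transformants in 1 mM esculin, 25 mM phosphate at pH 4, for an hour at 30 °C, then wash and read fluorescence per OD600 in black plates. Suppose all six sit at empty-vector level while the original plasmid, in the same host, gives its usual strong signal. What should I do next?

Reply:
Your original plasmid would tell you a good deal in that run. Its strong signal in the same host would clear the esculin, the pH 4 buffer, the washes and the reader. With an unchanged, untagged coding sequence, there is also little reason to suspect a new folding or trafficking defect. Six independent failures would make an occasional bad integrant an unlikely explanation, although a shared construction error would remain possible.

The big change is how much transporter you make. A 2µ plasmid typically runs at a few tens of copies per cell, and you are probably dropping to one. Constitutive promoters also differ by tenfold or more, so expression could easily fall twentyfold to a few hundredfold. Suppose your usual signal is ten times background and uptake scales roughly with transporter abundance. Thirtyfold less protein would leave you only 30% above background, and a promoter five times weaker would cut that to 6%, which washing and OD errors could hide. All six could therefore be making perfectly functional SUT1 and still look empty.

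Could you rescue that with more esculin or a longer incubation? You might gain a factor of two or three, but millimolar substrate should already be engaging a useful share of the transporter, and background tends to rise too. An inhibitor screen needs enough range to resolve partial inhibition, so a barely detectable signal would not serve you. Picking more colonies would mostly give you more single copies.

I would rebuild for higher expression, moving the entire working cassette, including its promoter, leader and terminator, into a multicopy integration vector targeting delta sites or rDNA. Then rank a few dozen transformants by esculin uptake alongside the original plasmid. I am fairly confident that insufficient expression would be the cause, though one copy of a very strong promoter sometimes suffices. Because tandem copies can recombine out, confirm that your best clone keeps its signal over the number of generations the screen will require.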